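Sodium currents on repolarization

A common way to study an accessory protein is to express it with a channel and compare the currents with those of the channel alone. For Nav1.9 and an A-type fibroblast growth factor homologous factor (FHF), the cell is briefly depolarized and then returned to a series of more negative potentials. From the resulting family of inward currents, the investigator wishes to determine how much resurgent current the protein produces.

Three currents share these records. The tail appears immediately and decays. The resurgent current peaks at about 2 ms and then fades. A third current develops over tens of milliseconds, persists, and requires no FHF. A whole-step maximum may capture this third component and report resurgence in cells that have none. Using it as a baseline makes true resurgence too small.

1. Superimpose normalized records with and without the FHF to find the early hump.
2. Set one measurement interval between the decay of the control tail and the onset of the slow current. A start at 4 ms is workable but misses roughly 20% of the peak at −70 mV.
3. Express the largest leak-subtracted inward current in this interval as a percentage of the transient peak near −30 mV. Subtract no late current.
4. Confirm with 1 s steps that the hump decays, and report the remaining current separately.

The remainder is probably window current, although this is inferred from voltage dependence. Compare it with activation(V) × availability(V) × (V − Erev) from the same condition. These timings apply to human Nav1.9 in HEK293 cells at room temperature with internal fluoride and need rechecking elsewhere.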